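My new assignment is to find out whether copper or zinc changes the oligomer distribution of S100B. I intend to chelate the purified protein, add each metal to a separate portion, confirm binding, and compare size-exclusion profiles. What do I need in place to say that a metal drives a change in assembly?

Confirming binding tells me nothing about S100B's cysteines. In human SOD1, stripping and copper-zinc reloading eliminates most free cysteine labeling. S100B may be unaffected, but I should look. I will measure metals and maleimide-PEG gel shifts in untreated, chelated and loaded portions. If assembly changes, I will remove the metal again, verify its departure, and repeat labeling and chromatography under identical conditions beside the original chelated sample. I will credit bound metal only if the profile reverts, and restrict that claim to modified protein if lost labeling stays lost.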